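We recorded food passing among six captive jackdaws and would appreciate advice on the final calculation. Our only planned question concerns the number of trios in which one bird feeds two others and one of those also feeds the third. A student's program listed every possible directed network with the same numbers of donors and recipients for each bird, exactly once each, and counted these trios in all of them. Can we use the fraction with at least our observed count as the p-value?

A hasty verdict that your result needs several reruns would be wrong. That precaution matters when comparison networks are sampled by successive edge switches. The sampler can then dwell among similar networks, making significance depend heavily on the seed. Your student listed every eligible network once, so you have the complete null distribution, and running the program again would return the same list.

Go ahead as you proposed. Let M be the total number of networks and b the number whose trio count equals or exceeds yours. The exact one-sided p-value is b/M. Your observed network is already included, so there is no need to add one to either number.

You counted the trios directly, so the answer concerns their number, as intended. Having specified just one pattern, you have no additional tests to correct for.

Report the observed count, its ratio to the mean over the full list, M and the exact p-value. State that the null treats all networks with those donor and recipient totals as equally likely.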